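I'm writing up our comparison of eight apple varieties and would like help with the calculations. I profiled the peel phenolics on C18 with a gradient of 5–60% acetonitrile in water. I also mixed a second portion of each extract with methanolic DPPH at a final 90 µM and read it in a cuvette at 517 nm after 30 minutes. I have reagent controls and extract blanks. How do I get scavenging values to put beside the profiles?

Your existing readings will do. DPPH has to be raised to millimolar levels when the radical itself goes through a water-rich reversed-phase separation, which consumes some of it. Yours stayed in the cuvette, and only extract entered the column, so 90 µM is fine.

Subtract each extract blank from its sample reading, and correct the control for solvent. Then calculate percent scavenging as 100 × (control − sample)/control. Compare the varieties at the same peel mass per millilitre, and give the DPPH concentration and reaction time alongside your table.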